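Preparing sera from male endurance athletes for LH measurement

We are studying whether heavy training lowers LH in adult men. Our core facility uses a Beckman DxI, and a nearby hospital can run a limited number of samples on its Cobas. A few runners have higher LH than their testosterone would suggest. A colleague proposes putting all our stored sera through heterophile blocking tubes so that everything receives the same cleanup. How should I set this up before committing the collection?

A DxI LH result comes from the light generated by an enzyme label retained on magnetic particles. Those particles carry goat anti-mouse antibody complexes, and your tubes add mouse antibodies to the serum. An interaction between them is the likely, though unproven, reason that blocking can create falsely high LH on this assay.

Treating everything alike will therefore not give everything the same error. Most sera change little, while perhaps a quarter double or more, occasionally reaching tens of times their starting value. A few such jumps could bury a training effect. Keep the collection untreated, and send the puzzling sera to the Cobas first.

If you still want to assess the tubes, use spare aliquots as follows.

1. Select the puzzling samples and several sera believed free of interference. One well-behaved control says little about an intermittent problem.
2. Measure each with and without treatment on both instruments, including replicates to estimate the CV.
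3. Compute treated divided by untreated for each instrument and graph it on a log scale. Give the median, the range, and the shares that doubled or halved. Add a Wilcoxon signed-rank test, but inspect individual points whatever its result.
4. Mark changes larger than 2.8 × CV, which is 14% if your CV is 5%.
5. Work out the customary difference between instruments from untreated pairs. Beckman may read roughly a fifth lower, but use your own estimate.
6. Compare the marked samples. If only the DxI value climbs, suspect the tube and keep that value out of your analysis. If it drops into line with the Cobas, the original probably had interference.
7. Follow up any untreated disagreement even when blocking produced no fall. Ask Beckman about blockers for interference against goat antibodies or alkaline phosphatase.

The evidence is thin for adults and unselected sera, and tube products may differ. Your pilot will help show what applies to your runners.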